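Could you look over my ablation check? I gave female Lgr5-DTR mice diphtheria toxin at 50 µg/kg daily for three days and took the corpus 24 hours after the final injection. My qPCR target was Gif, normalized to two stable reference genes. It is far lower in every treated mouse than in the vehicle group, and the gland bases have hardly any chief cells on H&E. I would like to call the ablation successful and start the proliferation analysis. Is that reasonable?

Yes, you can read that decrease at face value. Transcript checks become misleading in this model when the target is Lgr5 itself. It responds to Wnt signaling, and after several days of dosing, surviving cells apparently make enough extra to hide even near-total chief cell loss. Laboratories differ on this and the evidence is sparse, so test it against a chief cell marker if you ever add those primers.

You measured Gif, which encodes gastric intrinsic factor and is expected to fall as chief cells disappear. Your histology also shows that the cells are physically missing, which a lower transcript level alone could not establish.

Finish the analysis in the ordinary way. Subtract the mean reference Ct from the Gif Ct for each mouse, subtract the average vehicle ΔCt, and report 2^−ΔΔCt. Show the individual values beside H&E images from matched corpus regions. Then move on to Ki67 staining, where you should expect more proliferation among the cells next to the emptied bases.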